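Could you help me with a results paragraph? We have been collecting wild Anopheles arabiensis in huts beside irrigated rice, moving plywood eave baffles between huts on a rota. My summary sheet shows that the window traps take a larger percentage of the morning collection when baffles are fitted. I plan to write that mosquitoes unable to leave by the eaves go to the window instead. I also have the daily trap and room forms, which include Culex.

Hold that sentence until you have gone back to the daily forms. Your percentage also rises when the room simply holds fewer mosquitoes, and baffles may hinder their entry.

First, list trap, room and total counts per hut-night, separately for Anopheles and Culex. Next, estimate a baffled-to-open ratio and confidence interval for each count, adjusting for hut, sleeper and date. Give most weight to the trap ratio, which tells you whether capture increased. Then divide the pooled trap ratio by the pooled room ratio. That gives the odds ratio for your percentage and shows which count moved it.

If the trap catch rose and the total held or grew, you can propose diversion. If it stayed level or dropped while room counts fell, write: "The percentage rose because fewer females were found in the room, with no demonstrated increase in capture." A smaller total makes restricted entry a possibility, although you did not measure entry.

Wide intervals may conceal a real gain. Other groups' findings are mixed, so check which pattern your own huts show.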